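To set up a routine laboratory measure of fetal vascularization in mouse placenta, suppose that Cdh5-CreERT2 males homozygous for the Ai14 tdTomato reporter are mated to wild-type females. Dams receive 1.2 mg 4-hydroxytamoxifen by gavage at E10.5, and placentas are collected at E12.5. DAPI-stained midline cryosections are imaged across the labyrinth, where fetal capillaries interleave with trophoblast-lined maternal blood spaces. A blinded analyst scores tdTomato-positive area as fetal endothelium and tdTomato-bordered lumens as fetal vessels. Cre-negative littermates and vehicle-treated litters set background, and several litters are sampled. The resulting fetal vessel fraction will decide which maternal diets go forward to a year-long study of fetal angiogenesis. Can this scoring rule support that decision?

The rule requires that tdTomato within the labyrinth marks fetal endothelium and nothing else that borders a lumen.

Maternal endothelium is excluded because both Cre and reporter come from the father. Autofluorescence and reporter leak are measured by Cre-negative littermates, and ligand-independent recombination by vehicle litters. None of these controls reveals which cells recombine after induction.

Cdh5 serves as an endothelial driver because, in most organs, the cells that express it and line blood spaces are endothelial. The placenta differs. Maternal blood runs through channels lined by trophoblast, which derives from the conceptus and carries the same paternal alleles. Trophoblast that contacts maternal blood can also adopt endothelial features, including VE-cadherin expression, notably around the spiral arteries. Whether this transgene labels canal or sinusoidal trophoblast after an E10.5 pulse is not established by the design.

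If it does, maternal spaces acquire red borders and are counted as fetal vessels. The two linings lie only micrometres apart, so DAPI cannot reliably assign the signal. Nucleated fetal red cells identify some lumens, but not empty profiles. Blinding and extra litters would leave this error intact. Nor need it cancel between groups, since a diet could alter trophoblast or maternal blood space and thereby appear to change fetal vascularization.

The rule therefore cannot yet support the choice of diets. First, co-stain induced sections from each diet for the endothelial nuclear marker ERG and for trophoblast cytokeratin, and establish by confocal imaging which cells carry tdTomato. Adopt reporter-only scoring only if trophoblast labelling proves negligible, and until then count only vessels with a confirmed endothelial lining.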